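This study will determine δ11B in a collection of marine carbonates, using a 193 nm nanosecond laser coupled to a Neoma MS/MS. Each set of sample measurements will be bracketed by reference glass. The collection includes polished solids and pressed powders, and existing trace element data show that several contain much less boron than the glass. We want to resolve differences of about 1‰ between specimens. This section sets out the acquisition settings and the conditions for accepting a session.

The usual approach is to widen the beam on boron-poor samples while leaving the glass settings alone. On this instrument, that biases carbonate δ11B upwards, although plasma-loading models and experience with older spectrometers predict a fall. Bracketing cannot remove a shift that the glass does not share. Our main requirement is therefore one beam diameter for glass and samples.

1. We will choose that diameter on the specimen with the least boron. The target is about 40 mV of 11B on 10^11 Ω amplifiers, which needs roughly 10 μg/g boron and typically gives precision better than 1‰. We will start within 50–80 μm, at 4.5 J/cm² and 12 Hz.

2. Glass and samples will share diameter, to within 10 μm, as well as fluence, repetition rate and ablation mode. Any enlargement will apply to both and prompt a new accuracy check. We will not narrow the beam on pellets to equalise ablated mass, because equal diameters work best even when a pellet ablates about twice as fast as glass.

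3. With the glass beam fixed, we will measure a homogeneous carbonate in triplicate at smaller, equal and larger diameters, in a session able to resolve shifts below 1‰. We will plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)², expecting a roughly flat trend below one and a rise above it. Repeating this with shallow transects will test for down-hole effects.

4. We will calculate measured minus accepted δ11B for secondary standards spanning our textures and B/Ca ratios. A session passes if offsets lie within combined uncertainty and show no trend with signal or B/Ca.

5. We will clean the skimmer cone between sessions, since deposits also cause bias.

Evidence for the rise is narrow, and its slope depends on material and ablation mode. Our plot will therefore serve as a local diagnostic rather than a general correction, and we will retest its sign and size if the laser or tuning changes.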